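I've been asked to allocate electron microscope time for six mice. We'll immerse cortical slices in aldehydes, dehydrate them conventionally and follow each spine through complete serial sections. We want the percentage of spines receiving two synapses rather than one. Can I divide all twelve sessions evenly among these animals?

The obvious worry is missing a synapse outside the section plane, but complete series take care of that.

I'm also describing living tissue from a single chemical preparation, and processing can distort soft parts while sparing others. Routine fixation strips sea urchin embryo cells of fine projections, although their bodies still stain. Here, heads can shrink while postsynaptic densities keep their size. For dimensions, I'd start from ×1.22 for head diameter, ×1.81 for volume and ×1 for densities, checking each against frozen tissue because published results conflict.

But that error needs a size to enter the answer, and mine is a ratio of counts. A smaller head with two synapses still has two. I'll book two sessions per mouse, process as usual and calculate one percentage per animal.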